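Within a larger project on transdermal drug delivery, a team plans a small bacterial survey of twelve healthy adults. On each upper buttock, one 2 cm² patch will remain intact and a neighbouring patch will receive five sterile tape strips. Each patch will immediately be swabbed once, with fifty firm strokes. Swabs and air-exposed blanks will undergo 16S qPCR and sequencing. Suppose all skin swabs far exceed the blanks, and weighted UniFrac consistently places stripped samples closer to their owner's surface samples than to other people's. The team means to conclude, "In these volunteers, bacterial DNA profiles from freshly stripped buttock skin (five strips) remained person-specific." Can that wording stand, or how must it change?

The DNA starts on the surface, among the outer corneocytes and in follicle openings. Five strips discard some of it, removing an amount of stratum corneum that varies between people. The tape could also press surface cells into furrows or leave islands untouched, so I can't assume that what remains originated deeper down. That would undermine a claim about a distinct subsurface community, but the sentence names only the procedure and the skin it leaves behind. Residual surface DNA is legitimately part of that.

Swabbing follows immediately, leaving essentially no time for recolonisation. Fifty firm strokes will dislodge further cells from both patches, so the sampled depths may overlap and make the pairs more alike. The swab also collects dead bacteria along with live ones. Neither troubles me, since the team claims no separation of layers and explicitly says DNA profiles.

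At extraction, a depleted sample could be swamped by reagent DNA, but every skin swab far exceeds the blanks. Those blanks never touch tape, and sterile tape can carry DNA. Still, a shared tape contaminant should pull the stripped samples towards one another. I can't see it steering each towards its own donor's untaped patch.

Amplification and weighted UniFrac then favour abundant lineages and miss many strain differences. That would tend to blur individuals, yet the owner matching is consistent. Neighbouring patches sampled once can't establish stability over time or across the body, and twelve adults can't represent everyone, but the sentence confines itself to these volunteers and this fresh preparation. With the intact patch as the reference, "remained" reasonably means that individuality was still detectable, even if composition shifted.

The wording can stand as written. Given the stated results, I am confident that it describes what was measured, and it needs no further control or qualification.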